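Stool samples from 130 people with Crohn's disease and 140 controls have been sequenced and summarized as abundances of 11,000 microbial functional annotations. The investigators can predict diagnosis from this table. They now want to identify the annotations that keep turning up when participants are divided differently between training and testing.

Genes travel together in genomes, so annotations correlate and compete for places in a tree. Selection thus involves chance. A feature selected with probability q survives ten independent splits with probability q¹⁰, about 0.60 for q = 0.95 but 0.03 for q = 0.70. Real splits overlap, making this only illustrative, but intersection clearly magnifies instability.

It follows that rankings must be steady. Within each of ten splits, calculate I = (G₁ + … + G₂₀)/20, where each G is a normalized Gini importance vector from a forest with its own seed and validation holdout. Sort I downward and cut at the point farthest below the endpoint chord. Refit and cut for up to five rounds, intersecting the ten lists each round.

Because substitutes predict equally well, accuracy cannot expose lost features. SHAP rankings can empty the intersection at comparable AUC, and repeated pruning can strip informative annotations from easily separated groups. Hence, revisit earlier rounds whenever the best-AUC list is tiny.

Gini's reproducibility advantage is empirical, and laboratories disagree about it. Test both metrics on matching splits, and verify candidates in new patients.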